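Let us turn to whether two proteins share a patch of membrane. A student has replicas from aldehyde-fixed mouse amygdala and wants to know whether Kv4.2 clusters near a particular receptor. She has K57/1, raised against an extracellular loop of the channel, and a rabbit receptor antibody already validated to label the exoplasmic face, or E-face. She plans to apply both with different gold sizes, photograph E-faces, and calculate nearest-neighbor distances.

Establish which face each antibody labels before you design the distance analysis. In this kind of tissue, K57/1 labels the protoplasmic face, or P-face, even though its immunogen is extracellular. Our student's photographs would show receptors with hardly any channels nearby, and she could conclude that the proteins avoid each other simply because she examined half the membrane.

So begin with each antibody alone and inspect both faces. Check that the K57/1 signal disappears from identically prepared Kv4.2 knockout tissue and resembles that of an antibody to the channel's intracellular C-terminus. Do make these checks, because the reversal has only limited, qualitative support, and nobody knows its cause. You cannot extend it to other loop antibodies.

If the two labels occupy opposite faces, collect matched complementary replicas. Find both halves of the same dendrite, mirror and align the images, and measure from P-face channel particles to E-face receptor particles. Compare those distances with random placements in the same area, allowing for alignment error. Now your distances can tell you something about clustering.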